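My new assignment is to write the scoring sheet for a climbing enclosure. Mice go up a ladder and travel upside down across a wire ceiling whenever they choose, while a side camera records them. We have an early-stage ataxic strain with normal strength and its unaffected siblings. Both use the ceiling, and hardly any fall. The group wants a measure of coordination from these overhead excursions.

A column headed "hind foot errors" would probably condemn our best climbers. Sure-footed mice can spare their rear support and hang by their arms. Unsteady ones tend to keep gripping and stop briefly.

I'll therefore give forelimb-only hangs their own column, provisionally favourable, apart from missed grabs and falls. Another will hold stationary spells lasting roughly a second or more, with their durations, as unfavourable. A blinded colleague will score both per minute overhead. This enclosure is untested, so I'll confirm both directions against beam slips, taking each genotype separately.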